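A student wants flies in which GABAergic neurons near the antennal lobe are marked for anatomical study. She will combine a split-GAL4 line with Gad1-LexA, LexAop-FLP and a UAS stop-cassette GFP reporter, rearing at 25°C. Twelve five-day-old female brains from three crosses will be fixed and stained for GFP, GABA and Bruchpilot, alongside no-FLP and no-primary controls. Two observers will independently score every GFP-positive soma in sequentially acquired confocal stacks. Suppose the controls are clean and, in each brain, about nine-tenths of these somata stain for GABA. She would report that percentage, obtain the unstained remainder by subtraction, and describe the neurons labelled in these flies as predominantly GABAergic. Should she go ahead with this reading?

Excision of a stop cassette is permanent, so GFP here marks cells that express the split-GAL4 and have expressed Gad1-LexA at some point in their history. Transient developmental activity could therefore label neurons that are not GABAergic in the adult. That would matter if transmitter identity were inferred from the genotype alone. However, the student stains for GABA at the age of interest, and any such cells would fall into the unstained tenth, which her description allows for.

The staining itself could mislead if GFP fluorescence bled into the GABA channel or the secondary antibody bound nonspecifically. Sequential acquisition and the clean no-primary control weigh against both, while the clean no-FLP control argues against reporter leak. Omitting the primary does not prove its specificity, but Gad1-driven recombination and GABA staining rest on different mechanisms, making their agreement reassuring. Somata near the antennal lobe are tightly packed, yet they are several micrometres across and resolvable in confocal sections, so signal borrowed from neighbours is unlikely to explain nine-tenths of them in every brain.

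Obtaining the remainder by subtraction is legitimate because every GFP-positive soma is scored, and stained and unstained cells make up the same counted set. Poor antibody penetration or low somatic GABA could leave some GABAergic cells unstained, but that would understate the majority, and she assigns no other transmitter to them. Incomplete recombination could likewise leave some neurons unmarked, but her claim concerns only those labelled in these flies, not the whole driver pattern or all GABAergic neurons in the region.

She should go ahead with the reading as planned. The risk that these effects have created a false majority is low, and she can describe the labelled neurons as predominantly GABAergic with considerable confidence.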